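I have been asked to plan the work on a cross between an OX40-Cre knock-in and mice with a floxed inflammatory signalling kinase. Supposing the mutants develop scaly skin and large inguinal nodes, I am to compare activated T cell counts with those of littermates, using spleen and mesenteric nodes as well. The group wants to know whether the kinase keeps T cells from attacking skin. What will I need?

First I need to know which cells lose the kinase. This driver recombines a Rosa26 reporter in the epidermis and follicles of healthy adults, so mutants could differ from littermates in their skin as well as their T cells.

Floxed IKK2 shows how badly that can mislead. Lesions appear at around five or six weeks and activated T cells fill the skin-draining nodes, yet deletion outside T cells drives the disease. Even wild-type T cells become activated in those hosts. Some other recombined cell could be responsible, though keratinocytes are the leading suspect. As for Cre being in epidermis at all, normal OX40 expression and a side effect of the insertion are both plausible. I won't rely on OX40 staining, which can be negative in recombined skin.

I'll breed from Cre-positive mothers, since fathers can pass on germline recombination, although this will not spare the epidermis. An ear or tail sample contains epidermis, so a deleted band there won't make me discard a mouse.

The key step is to sort keratinocytes, T cells and B cells from healthy mutants and Cre-negative littermates, then quantify deleted and intact alleles by PCR. Deletion in B cells or littermates would suggest a germline event. Deletion in just keratinocytes and T cells would leave their contributions inseparable in intact animals.

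In that case I'll first try mutant marrow in irradiated Cre-negative hosts, alongside control marrow and wild-type marrow in mutants. Disease that follows the host points away from the graft. Disease that follows the donor implicates marrow-derived cells, though not necessarily T cells.

To ask whether T cells are required, I'll cross onto a Rag-deficient background and allow for later onset. Persistent lesions would exclude that requirement without naming the responsible cell.

If non-T cells in skin and nodes prove unrecombined, intact mice will do. I'll book the sorter before requesting any transplants.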